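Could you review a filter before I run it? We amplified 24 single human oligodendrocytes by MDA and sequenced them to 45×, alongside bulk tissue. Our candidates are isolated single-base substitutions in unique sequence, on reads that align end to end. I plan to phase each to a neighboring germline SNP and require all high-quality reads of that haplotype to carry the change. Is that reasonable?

Yes, keep the strict rule. Perfect linkage becomes costly at deletion breakpoints, where misplaced or wrongly clipped reads can pass for reference and veto a real event. Your candidates are substitutions on uniquely placed, fully aligned reads, so each read reports the base directly and there is no junction to mishandle. A good reference base on the mutant haplotype is therefore real evidence against the call. Require full concordance, subtract germline variants using the bulk, and continue with your normal support thresholds for single-cell substitutions.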